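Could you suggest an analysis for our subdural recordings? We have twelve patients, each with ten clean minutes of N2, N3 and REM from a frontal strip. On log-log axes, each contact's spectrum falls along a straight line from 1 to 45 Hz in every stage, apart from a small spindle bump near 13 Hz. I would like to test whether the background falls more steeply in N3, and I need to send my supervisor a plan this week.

Use the ordinary straight-line exponent as your outcome.

With intracranial sleep data, I first look for a plateau that turns into a decline within the fitted range. When that turning point moves between stages, it changes the overall slope without any change in the decay above it, and its frequency becomes the thing to measure. Your spectra are straight throughout 1–45 Hz in all three stages, so there is no such turning point to estimate. Adding one would give you a poorly constrained value at or below the edge of your data.

1. Calculate Welch spectra the same way for every stage. Windows of 15 seconds will do.
2. Fit log10 P(f) = b − χ·log10 f, modelling the spindle bump as a separate peak, and make the routine check of residuals.
3. Take the median χ across contacts for each patient and stage.
4. Compare N3 with N2 and with REM using paired tests, correcting for the two comparisons.

Report the differences with confidence intervals. If χ is larger in N3, you can describe that as a steeper background.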